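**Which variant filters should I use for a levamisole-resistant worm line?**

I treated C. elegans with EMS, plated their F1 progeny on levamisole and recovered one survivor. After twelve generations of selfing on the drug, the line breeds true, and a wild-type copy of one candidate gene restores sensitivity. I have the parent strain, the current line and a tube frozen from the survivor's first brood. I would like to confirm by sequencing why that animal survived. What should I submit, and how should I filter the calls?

**Best answer:** Most people would sequence today's line and keep homozygous variants, but that can miss half the cause. Your F1 may have survived because it was heterozygous for two recessive mutations in one pathway. If one suffices when homozygous, selection fixes it, while a partner that is lethal or sterile when homozygous gets purged. The line would still breed true and be rescued by one gene.

Submit the first brood alongside the parent. Keep heterozygous calls, even well below an allele fraction of 0.5, as well as homozygous ones. Retain missense, nonsense, splice and frameshift changes, including those in essential genes and those missing today. Map, then test every remaining candidate by RNAi in wild type on levamisole, remembering that a negative excludes nothing.

Recreate your leading allele too. If its heterozygotes survive as the founder did, you can stop. Otherwise, compare many double heterozygotes with both singles at the original dose, keeping lethal alleles balanced. Evidence for partner loss is thin and its frequency is unknown, so let those crosses decide.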